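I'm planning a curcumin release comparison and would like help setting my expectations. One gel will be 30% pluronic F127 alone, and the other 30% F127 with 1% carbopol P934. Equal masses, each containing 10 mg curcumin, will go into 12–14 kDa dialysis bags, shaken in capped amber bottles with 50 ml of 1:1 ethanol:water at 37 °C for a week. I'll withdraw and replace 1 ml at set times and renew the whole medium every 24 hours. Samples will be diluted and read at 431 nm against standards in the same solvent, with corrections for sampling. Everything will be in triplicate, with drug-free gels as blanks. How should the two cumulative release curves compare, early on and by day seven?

Picture a curcumin molecule starting inside a packed F127 micelle. Over the first hours, ethanol and water enter the bag, loosening the micelles and softening the gel. The molecule then diffuses to the membrane and crosses it. With carbopol present, it must travel through a swollen, viscous network that stays in the bag and limits mixing. The shared membrane and ethanol's effect on F127 will narrow the difference, but are unlikely to reverse it.

Once outside, the molecule waits in warm solvent, where it could decompose before being read. However, rapid breakdown mainly requires neutral to alkaline aqueous conditions or light. Here it has 50% ethanol, no alkaline buffer, amber glass and at most 24 hours before renewal. Losses would need to reach tens of percent daily to distort the picture, and a few percent is a more plausible rough estimate. It should also stay dissolved, since even the whole load gives only 0.2 mg/ml.

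Expect F127 alone to release faster early on, with the carbopol curve modestly below it. By day seven, both should have released most of their load and the gap should have narrowed, with carbopol slightly lower or reaching the same plateau. These timings describe your ethanolic medium and won't transfer directly to tissue.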